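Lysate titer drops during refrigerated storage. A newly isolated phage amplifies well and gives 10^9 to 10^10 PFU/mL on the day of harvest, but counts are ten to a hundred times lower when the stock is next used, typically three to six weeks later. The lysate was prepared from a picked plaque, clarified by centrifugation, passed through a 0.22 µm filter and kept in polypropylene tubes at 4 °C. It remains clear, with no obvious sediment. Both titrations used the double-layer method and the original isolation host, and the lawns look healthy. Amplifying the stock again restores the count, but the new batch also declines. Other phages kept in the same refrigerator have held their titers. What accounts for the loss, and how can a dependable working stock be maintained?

Most likely this phage is simply less stable in spent broth than your others, often because it needs more magnesium or calcium. The candidates, in order, are:

- The particles are decaying. Add 10 mM magnesium sulfate and 1 to 2 mM calcium chloride, or exchange into SM buffer (50 mM Tris at pH 7.5, 100 mM NaCl, 8 mM magnesium sulfate, 0.01% gelatin) by ultrafiltration, which also corrects pH drift.
- Phage are binding to host fragments that pass the filter. Harvest promptly and purify, ideally on a density gradient if buffer exchange fails.
- Phage are clumping or sticking to the tube, neither of which need be visible. Gelatin and glass or low-binding tubes help reduce wall losses, and gentle mixing after dilution in buffer may recover clumped phage.

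To distinguish these, split one fresh lysate into untreated, cation-supplemented, buffer-exchanged and glass-stored portions. Keep them dark at 4 °C and titer on days 0, 7, 21 and 42, then adopt whichever holds best.

Meanwhile, freeze single-use master aliquots at −80 °C in 15 to 25% glycerol on harvest day, and thaw one to check recovery. If free phage freezes poorly, freeze freshly infected cells with glycerol instead. Make each working stock from that master, since serial amplification selects variants, and titer it within a day or two of any quantitative experiment.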